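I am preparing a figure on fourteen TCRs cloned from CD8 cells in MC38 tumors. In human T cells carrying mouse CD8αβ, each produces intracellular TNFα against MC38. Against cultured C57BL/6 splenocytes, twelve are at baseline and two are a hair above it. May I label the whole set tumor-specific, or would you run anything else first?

Clearing TCRs by TNFα is the natural choice, but it can miss splenocyte recognition that degranulation reveals plainly, probably because degranulation needs less antigen. Rerun all fourteen with CD107a as the primary readout. Add its antibody as coculture begins, add brefeldin A plus monensin after an hour, and stain for TNFα at five hours. Call a TCR self-reactive if either marker reproducibly lies three control standard deviations above the higher of its medium and irrelevant-TCR backgrounds. CD107a alone counts. Reserve "provisionally tumor-specific" for those negative on both, with working controls.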